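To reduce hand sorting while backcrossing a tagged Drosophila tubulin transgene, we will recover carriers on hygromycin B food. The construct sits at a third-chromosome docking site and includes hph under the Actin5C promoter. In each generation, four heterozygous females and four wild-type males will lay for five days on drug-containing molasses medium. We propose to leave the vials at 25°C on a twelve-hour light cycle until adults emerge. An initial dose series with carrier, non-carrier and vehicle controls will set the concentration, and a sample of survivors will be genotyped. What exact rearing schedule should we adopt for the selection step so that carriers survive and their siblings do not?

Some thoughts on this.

Could the mothers protect the wrong offspring? They are heterozygous, and Actin5C is active in the ovary, so non-carrier eggs may inherit some enzyme. But larvae feed for days and grow enormously. I expect that supply to be diluted well before pupation. The dose series can reveal any escape if it uses the actual cross.

Will the drug last? Hygromycin B is fairly stable, and I see no reason to fear ordinary incubator lighting at 25°C. Could molasses food weaken it? Its activity depends on pH and salt, but titrating in the same recipe accounts for that.

Is five days of laying too long? Late larvae will meet older, more worked food. Still, four females should not badly crowd a standard vial. The parents also leave well before their offspring emerge. What if the wild-type males suffer from the drug? They should mate early, and females store sperm, so I expect little loss.

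Does the tagged tubulin change anything? It might reduce carrier fitness, but the vehicle controls should show that. Recombination in the mothers is hardly a concern, because the tag and hph sit in one construct.

So I am fairly confident that you can go ahead as proposed. On day 0, put four virgin heterozygous females and four wild-type males on the drug food. Keep them at 25°C on the twelve-hour light cycle. Remove the parents on day 5 and leave the larvae in that vial. Expect adults from about day 10, perhaps a few days later with the drug. Collect virgin females at least every eight hours, discarding those that emerge overnight unless they are clearly virgin. Stop by day 18, before grandchildren could appear. Use the lowest dose that leaves no non-carrier adults under this same schedule, and genotype your sample as planned.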